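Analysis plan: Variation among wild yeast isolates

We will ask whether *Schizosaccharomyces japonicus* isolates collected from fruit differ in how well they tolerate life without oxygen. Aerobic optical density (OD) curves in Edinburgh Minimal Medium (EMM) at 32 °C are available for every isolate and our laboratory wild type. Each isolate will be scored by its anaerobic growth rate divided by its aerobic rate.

Medium validation will precede scoring, because a medium failure could be mistaken for an isolate's intolerance. The species grows anaerobically without sterol supplements and can roughly match aerobic rates in EMM at 37 °C. However, EMM outcomes vary between laboratories, and the cause is untested.

We will pilot the wild type at 32 °C in EMM and yeast extract with supplements (YES), with and without oxygen. Anaerobic flasks will receive cells precultured to the end of exponential phase in the same oxygen-purged medium, diluting lipids made in air. Sustained anaerobic growth of an *S. pombe* control will prompt a search for oxygen contamination.

We will retain EMM if growth continues after that passage. If only anaerobic EMM fails among the wild-type cultures, we will adopt YES and repeat the aerobic curves in it. Buffered, supplemented yeast nitrogen base is another tested option, but this survey does not require a defined medium.

All isolates will receive the same preculture treatment. Rates will be exponential slopes of ln(OD) against time, checked by cell counts because anoxia changes cell dimensions.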